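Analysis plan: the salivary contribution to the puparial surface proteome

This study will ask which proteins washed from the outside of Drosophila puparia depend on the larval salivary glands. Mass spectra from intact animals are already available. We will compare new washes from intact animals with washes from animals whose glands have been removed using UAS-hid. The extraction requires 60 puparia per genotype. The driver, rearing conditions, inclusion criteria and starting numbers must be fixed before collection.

Driver choice. We will use GawB-derived hsp70-Gal4 with no heat shock, because its constitutive gland activity permits both ablation and pupariation. We will obtain the third-chromosome insertion and verify its construct, as other heat-shock lines may not share this property. The nominally gland-specific AB1, C147, T155 and 34B drivers are excluded because larvae do not survive their combination with hid. That lethality probably reflects damage to other organs, so collecting more eggs is unlikely to supply samples.

Expression check. Offspring of the driver and UAS-nuclear-GFP will be examined in each of the three instars at the rearing temperature. Work will proceed only if fluorescence is restricted to the glands.

Crosses and rearing. The ablation cross will use a stock carrying UAS-hid and UAS-nuclear-GFP, with reporter-only offspring serving as controls. Both groups will remain at 25°C from egg laying to pupariation. Handling will stay below 30°C to avoid general Gal4 induction. Both will receive newly made paste of approximately equal parts dry yeast and water, kept moist to offset the presumed loss of lubrication.

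Inclusion. Glands must be undetectable in living hid larvae and plain to see in controls. Green nuclei elsewhere will indicate unwanted induction and disqualify the batch. If all hid larvae die, we will screen another driver by the same procedure.

Starting numbers. A pilot will estimate the proportion of hatchlings that pupariate. Taking its lower 95% confidence limit as p, we will start at least 60/p hatchlings per genotype, rounded up.

Comparison and limits. Protein abundances will be compared in animals matched by time since pupariation, because any developmental delay is uncharacterised. Support for this ablation method is qualitative, and the time of gland loss is unknown, so the pilot will record both timing and gland status. Survival cannot exclude damage to dispensable tissues. Depleted proteins will therefore be reported as candidate gland products.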